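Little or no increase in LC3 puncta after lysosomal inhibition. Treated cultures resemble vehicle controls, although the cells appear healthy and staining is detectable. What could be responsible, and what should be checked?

The likeliest cause is that the inhibitor isn't working, through degraded stock or too little exposure. Try a fresh aliquot of bafilomycin A1 at 100 nM for two to four hours, or chloroquine at 50 µM. Check live cells with LysoTracker, whose signal should largely disappear with bafilomycin.

Next, basal autophagy may simply be low, particularly in freshly fed cultures, leaving little to accumulate. Include two hours in EBSS or 250 nM Torin 1 as a positive control, and keep density and feeding times consistent.

The staining could also be misleading, since detectable signal isn't necessarily LC3. Triton can extract LC3, so try cold methanol for ten minutes at minus 20°C with a validated LC3B antibody. Inspect the raw images too, because clustered puncta may be counted as single objects, in which case total punctate intensity is a better measure.

One experiment should separate these possibilities. Run vehicle, fresh bafilomycin, Torin 1 and both drugs, with parallel wells for LysoTracker and an LC3 blot. Persistent LysoTracker signal implicates the inhibitor. Rising LC3-II without more puncta implicates staining or counting, while accumulation only with Torin 1 indicates low basal flux.

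If nothing rises despite confirmed loss of acidity, repeat alongside a responsive line such as HeLa. A response there would suggest your cells have a real defect in autophagosome formation.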